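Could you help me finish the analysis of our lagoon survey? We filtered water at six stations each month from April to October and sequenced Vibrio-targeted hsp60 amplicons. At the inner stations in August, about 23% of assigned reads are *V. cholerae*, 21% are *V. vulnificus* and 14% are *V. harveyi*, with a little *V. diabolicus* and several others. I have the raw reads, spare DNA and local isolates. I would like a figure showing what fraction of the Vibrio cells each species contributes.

Your two leading species are the very ones this assay is likely to inflate. *V. cholerae* and *V. vulnificus* have hsp60 on both chromosomes, and the primers may favor them too. At your read shares, each could be nearer a tenth of the cells, so *V. harveyi* might outnumber either. Here is how I would proceed.

1. Assemble a reference from genomic hsp60 sequences cut to your amplicon, with both copies included and labeled.
2. Refilter the raw reads, starting at 90% identity to a Vibrio reference. Cutoffs of 80–85% can let *Photobacterium* in, and off-target reads may outnumber useful ones.
3. Assign the survivors to species, pooling the two copies.
4. Count cells of your main isolates and prepare one even mixture and several uneven ones. Put them on filters and treat them exactly like lagoon samples, extraction included. This step matters most, because copy number cannot explain all the distortion and dividing by two will not calibrate it.
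5. Use the even mixture to obtain each efficiency, e = read share / cell share.
6. Convert the lagoon read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j), summing over all species. Where you lack an isolate, try a range of efficiencies and plot the interval. Allow for *V. diabolicus* being undercounted severalfold.
7. Apply the same correction to the uneven mixtures. Their departures from the known composition should inform your error bars.
8. Run total Vibrio qPCR on the spare DNA to flag samples with too few vibrios to give many usable reads.

My expectations rest on limited evidence from one primer pair, unverified against field cell counts. Your strains and conditions could shift or reverse the pattern, so let your mixtures decide. Until then, label the axis "share of reads" and say in the caption that both leading species are probably overestimated.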